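A label earns its reputation for specificity among the few populations someone examined, and may mark others elsewhere. I've been reading two examples.

In fetal mouse gonads undergoing sex reversal, cells with Foxl2 protein but no Sox9 get counted as ovarian granulosa cells. An expanded supporting-like population meets that description too, so the ovarian count comes out too high.

In worms, the rab-3 promoter is supposed to restrict gene silencing to neurons. It can become active in the intestine with age, so a lifespan change attributed to neurons might originate in the gut.

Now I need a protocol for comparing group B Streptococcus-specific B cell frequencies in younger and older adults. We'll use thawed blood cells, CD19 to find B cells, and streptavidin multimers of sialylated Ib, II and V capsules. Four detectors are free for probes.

I too would be equating labelled with intended, and so risk counting bystanders. My label is the capsule, and my counterparts of the gut and supporting-like cells are B cells that apparently bind its sialic acid through Siglecs. They would inflate both groups, perhaps unequally. Dump, decoy and dual-colour gates can't distinguish this binding.

Here I can intervene before labelling. I'll pre-block every sample with 10 µg/mL anti-Siglec-9, assign each serotype a unique fluorochrome pair, and count only exact matches. Since the evidence is thin, I'll also leave some aliquots unblocked. With the blocker, multi-serotype cells should decline while single-serotype cells persist.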